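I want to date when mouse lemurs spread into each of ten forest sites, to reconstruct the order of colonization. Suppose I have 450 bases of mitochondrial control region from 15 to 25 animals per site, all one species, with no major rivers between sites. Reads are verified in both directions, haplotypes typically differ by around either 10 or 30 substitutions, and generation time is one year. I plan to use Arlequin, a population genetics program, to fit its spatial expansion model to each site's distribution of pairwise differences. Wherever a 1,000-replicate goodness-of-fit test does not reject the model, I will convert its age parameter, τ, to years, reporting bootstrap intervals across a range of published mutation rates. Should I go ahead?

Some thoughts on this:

Differences of 10 or 30 substitutions in 450 bases are far too large to blame on reads verified in both directions. Mutation rate uncertainty is substantial, but a shared rate rescales every site's age together, so it would not alter their order. The absence of major rivers also makes it reasonable to treat the sites as connected.

What matters more is which event starts the clock. Pairwise differences accumulate from the time two maternal lineages shared an ancestor, wherever she lived. To read them as arrival dates, we would need each site to start with essentially one haplotype and accumulate its diversity locally. Colonists can instead bring old diversity with them, and later migrants add more. At an illustrative rate of 10 percent per lineage per million years, 10 differences represent about 110,000 years and 30 about 330,000. A forest settled yesterday by those lineages would show the same distances.

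The two peaks suggest just such a mixture of old lineages. Sites could then yield different values of τ merely because they hold different proportions of each, through drift or the sampling of related females. Moreover, the spatial model treats a site as one deme within a larger expansion, and its τ dates that whole expansion. Even if it held perfectly, our ten fits would be estimating a shared event.

Could the goodness-of-fit test protect us? With 15 to 25 animals and one locus, it has little power, and the many pairwise comparisons all derive from a single genealogy. Failing to reject the model would not connect τ to arrival, and bootstrap intervals would not cover that error of interpretation.

We should not go ahead with this dating, since it very probably would rank ancestral diversity instead of colonization. We should collect genome-wide nuclear markers and compare explicit colonization orders in models allowing ancestral variation and migration, accepting that gene flow may have erased the order.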